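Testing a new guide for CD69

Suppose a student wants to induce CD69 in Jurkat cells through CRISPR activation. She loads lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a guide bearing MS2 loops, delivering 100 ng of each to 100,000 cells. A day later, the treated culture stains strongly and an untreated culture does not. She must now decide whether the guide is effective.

The result is inconclusive, because abundant MPH can drive transcription even when a guide is inactive. She should package the RNAs separately and begin near 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide. Since the optimum may differ between promoters, she should then vary only MPH, covering zero and 0.1 to 100 ng. Every dose needs a partner well containing a scrambled MS2-loop guide. Specific activation is the targeting well's positive percentage minus its partner's. The right dose is the lowest that brings this value near its peak while the partner remains near baseline.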